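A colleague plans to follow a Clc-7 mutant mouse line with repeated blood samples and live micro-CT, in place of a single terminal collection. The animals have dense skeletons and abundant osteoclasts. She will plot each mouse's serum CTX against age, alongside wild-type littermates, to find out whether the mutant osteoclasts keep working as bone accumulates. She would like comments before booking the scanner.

The schedule needs a direct test of the cells, because repeated sampling does not make CTX a measure of their competence. In mice lacking Snx10 throughout the body, CTX can run at about 2.5 times normal although cultured osteoclasts remove almost no mineral. Hands-on experience shows a mismatch in Clc-7 mutants too. Her curves could therefore look reassuring despite a severe defect. Expressing them relative to TRAcP 5b is no safe repair, as faulty cells may also secrete less of that enzyme.

At the last visit, she should collect serum and precursors from about six mice of each genotype. If bone has filled the mutant marrow cavities, both groups should supply spleen cells. She should differentiate equal numbers on bone slices and calculate pit volume per osteoclast, repeating any run in which wild-type cells hardly dig.

Normal pits would let her interpret the curves together with histology, since resorption could still fail in the animal. If mutant osteoclasts form but excavate little, she should report them as defective, however high the curves run.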